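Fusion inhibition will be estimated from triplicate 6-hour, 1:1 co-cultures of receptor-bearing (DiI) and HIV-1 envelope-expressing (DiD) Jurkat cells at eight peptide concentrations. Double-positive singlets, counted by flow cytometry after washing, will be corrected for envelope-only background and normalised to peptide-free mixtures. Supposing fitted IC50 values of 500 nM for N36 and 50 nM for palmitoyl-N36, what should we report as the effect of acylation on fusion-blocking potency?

The fitted values give a ratio of 500/50, or ten. The question is whether anything in the assay could produce that shift without a difference in fusion inhibition.

Double-positive events can include tightly attached cells or cells that have exchanged membrane fragments without fusing. An envelope-only control does not capture these, and N36 acts on gp41 after receptor binding, so it would leave attachment intact. However, washing and singlet gating remove most conjugates, and the remainder should form a similar floor under both curves. With the lower plateau fitted, that floor changes the apparent maximum inhibition while leaving the midpoints largely alone. Loss of large syncytia from the singlet gate likewise applies to both peptides. Either effect could move the absolute values somewhat, but it would have to act very differently on the two curves to create a tenfold separation.

The palmitoyl group could also perturb membranes, killing cells or moving dye between them. Such detergent-like behaviour generally requires micromolar concentrations, so it is an unlikely explanation for a midpoint of 50 nM. Nonspecific dye transfer would also add double positives and make the acylated peptide look weaker. Ordinary partitioning into the membrane does raise the local peptide concentration, but that is a real way for acylation to improve potency and needs no correction.

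The result to report is that palmitoylation increased the potency of N36 about tenfold in this six-hour Jurkat cell-cell fusion assay, lowering the IC50 from 500 nM to 50 nM, with the confidence interval for the ratio taken from the fits. The values refer to added peptide concentration and a membrane-dye readout. They do not by themselves imply tenfold tighter binding to gp41 or the same gain against cell-free virus.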